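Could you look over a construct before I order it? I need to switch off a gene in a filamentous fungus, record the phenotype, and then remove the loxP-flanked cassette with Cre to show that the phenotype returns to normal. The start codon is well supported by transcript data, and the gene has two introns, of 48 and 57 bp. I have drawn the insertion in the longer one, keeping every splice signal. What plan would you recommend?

I would move the insertion to about 7 bp upstream of the start codon, without deleting any bases. The cassette can silence the gene from either place, so choose by what happens afterwards. Excision leaves loxP plus cloning remnants, and an intron this short may tolerate them poorly even with its signals preserved. Upstream, recovery can be almost complete. Keep remnants minimal and orient them to add no start codon. Experience differs among labs, so check several PCR-confirmed excisants against wild type for both timing and strength of recovery.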